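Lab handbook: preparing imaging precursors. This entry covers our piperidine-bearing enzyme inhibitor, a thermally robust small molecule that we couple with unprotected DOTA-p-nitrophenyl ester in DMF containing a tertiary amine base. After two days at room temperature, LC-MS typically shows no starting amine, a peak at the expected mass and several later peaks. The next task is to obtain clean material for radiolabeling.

The usual approach is immediate HPLC, which can discard recoverable conjugate carrying one to three extra p-nitrophenyl groups on its chelator.

1. Search for masses 121.02, 242.04 and 363.06 above the product, because these identify the adducts. If none appear, purify directly.
2. Otherwise, stir the mixture at 70 °C for 3 hours to cleave the extra groups. Do not concentrate or acidify first, since base should help cleavage.
3. Repeat LC-MS before purifying, because these conditions are not optimized. The adducts should have vanished and the product peak should have grown.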